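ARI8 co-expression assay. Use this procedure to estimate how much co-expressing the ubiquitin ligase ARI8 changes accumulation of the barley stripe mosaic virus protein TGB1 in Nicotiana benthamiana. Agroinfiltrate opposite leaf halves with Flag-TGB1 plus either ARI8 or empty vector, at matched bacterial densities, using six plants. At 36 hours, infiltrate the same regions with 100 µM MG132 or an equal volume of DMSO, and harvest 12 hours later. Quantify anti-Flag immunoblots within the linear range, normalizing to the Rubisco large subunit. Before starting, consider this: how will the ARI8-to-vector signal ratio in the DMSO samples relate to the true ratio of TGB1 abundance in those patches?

The measured quantity is Flag signal divided by Rubisco in the ARI8 patch, relative to the same quotient in the vector patch. Within the linear range, antibody response and transfer efficiency cancel because the same tagged protein is detected on both sides. Opposite leaf halves also share age, bacterial load, wounding and DMSO exposure. A bias therefore needs something that ARI8 changes in the measurement itself.

The first candidate is the normalizer. If ARI8 caused chlorosis or cell death, Rubisco could fall on that side and hide some TGB1 loss. Concealing a twofold reduction would require Rubisco to halve, whereas a 10% fall would only move a true ratio of 0.50 to about 0.56. Rubisco is abundant and turns over slowly, and nothing here suggests one-sided tissue damage within 48 hours, so any such error should be small.

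The second is that ubiquitinated TGB1 migrates above the main band and could go uncounted, exaggerating the loss. This would matter if a substantial share of TGB1 persisted as conjugates. In the DMSO samples, however, the proteasome and deubiquitinases are active, so conjugates should be a minor, short-lived pool.

A third difference is that expressing ARI8 may compete with TGB1 for expression capacity more than an empty vector does. That is probably modest, and any resulting decrease would be a real change in TGB1 abundance, correctly reported by the blot. It bears on the explanation for the change, which the MG132 comparison helps address.

The normalized ARI8-to-vector ratio in the DMSO samples should therefore approximately equal the true ratio of TGB1 abundance in those patches, within ordinary blot error. A reading of 0.4, for example, would mean that about 40% as much TGB1 accumulated with ARI8, and the procedure can be used as written.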